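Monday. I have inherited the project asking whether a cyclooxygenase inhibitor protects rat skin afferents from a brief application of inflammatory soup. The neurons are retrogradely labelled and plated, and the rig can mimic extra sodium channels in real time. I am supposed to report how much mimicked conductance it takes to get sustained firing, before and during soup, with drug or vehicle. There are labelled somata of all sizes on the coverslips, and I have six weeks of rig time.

My instinct is to go for the small nociceptors, but what could the drug rescue there? They are nearly repetitive at baseline. Soup takes both size classes to about the same level, so the larger cells travel around four times as far. I will take transient spikers above 30 µm and accept losing those I cannot convert.

My number per cell will be the lowest conductance, per picofarad, at which a two-second rheobasic step evokes at least four spikes. I must reset to −65 mV and find rheobase afresh whenever the conductance or solution changes. Reusing a fixed step would answer a different question.

Some cells may need no conductance in soup. Those are my zeros, and a logarithm would throw them out, so I will compare before-minus-during differences between treatments, adjusted for baseline.

I cannot lean hard on estimates from one laboratory. Week one goes to vehicle and soup-free drift recordings, then I will set group size at 16 × (SD/expected treatment difference)². Whatever I find, I cannot claim that small neurons ignore inflammation.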